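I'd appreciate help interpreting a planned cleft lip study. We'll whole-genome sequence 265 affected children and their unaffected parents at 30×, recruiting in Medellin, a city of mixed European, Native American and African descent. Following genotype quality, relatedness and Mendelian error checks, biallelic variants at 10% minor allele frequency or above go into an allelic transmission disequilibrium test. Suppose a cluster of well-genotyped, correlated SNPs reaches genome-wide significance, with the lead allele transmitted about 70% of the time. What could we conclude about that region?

The transmission test asks whether heterozygous parents pass one allele to their affected children more often than the 50% expected from Mendelian segregation. Transmission of 70% corresponds to a relative risk of about 70/30, or 2.3 per copy, under a multiplicative model. Reaching genome-wide significance at that rate takes roughly 190 heterozygous parents among your 530, which is quite feasible for a common allele.

In Medellin, it is natural to wonder whether the allele simply tracks an ancestry in which clefting is more frequent. For that to produce a false signal, the case and comparison alleles would have to come from people of different backgrounds. Here, each transmitted allele is compared with the untransmitted allele of the same parent. Ancestry affects which parents are heterozygous, but at a locus unlinked to risk, each still transmits either allele half the time. Hidden subgroups therefore cannot explain the excess, and the test needs no ancestry adjustment.

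A cluster of well-genotyped SNPs also makes a calling error at one site an unlikely explanation. Because those SNPs are inherited together, they represent one signal rather than independent confirmations, and the lead SNP may only tag the functional variant. The effect estimate is also likely to be somewhat high, since it was selected for crossing a stringent threshold. Independent families would refine its size, while fine mapping and functional work would be needed to identify the variant and gene.

You could conclude that the region is both linked to and associated with cleft lip in this population. It very likely contains a susceptibility variant, with the overtransmitted allele marking a haplotype that roughly doubles risk per copy.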